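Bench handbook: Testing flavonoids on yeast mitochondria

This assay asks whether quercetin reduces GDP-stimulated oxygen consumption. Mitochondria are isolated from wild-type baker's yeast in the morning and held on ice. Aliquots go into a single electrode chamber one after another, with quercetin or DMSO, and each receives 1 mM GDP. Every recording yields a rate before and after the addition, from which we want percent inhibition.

1. Use 2 mM magnesium and 10 mM phosphate, without phosphorylation inhibitors. Add 2 mM ATP before 5 mM succinate to steady the baseline.
2. Make the first GDP recording untreated, and always report it separately. Stimulation can be about 2.3-fold once, then about 1.25-fold for hours. Counted among three controls, that recording could make inert material look nearly 60% inhibitory. Shuffling the order merely changes which group receives it.
3. After 15–30 minutes, repeat DMSO recordings until two consecutive increments (GDP rate minus baseline) agree within normal repeatability. Waiting alone is not known to suffice. Log times since isolation.
4. Now interleave quercetin and DMSO in balanced order. Increments are only around 50 nmol O/min/mg, so let their scatter set the replication.
5. Close with DMSO to show that the level held.
6. Using plateau recordings only, calculate inhibition as 100 × (1 − mean quercetin increment/mean DMSO increment).

The expected sizes come from one laboratory and one strain, so check them against your own controls.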